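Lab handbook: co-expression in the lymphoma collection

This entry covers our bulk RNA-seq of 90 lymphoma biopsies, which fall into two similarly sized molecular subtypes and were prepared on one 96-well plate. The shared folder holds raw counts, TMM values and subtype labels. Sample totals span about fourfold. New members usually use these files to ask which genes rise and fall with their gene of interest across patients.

Many genes' counts do not scale proportionally with library size, even on a single plate. One factor per sample can therefore leave trends that fake or mask co-expression.

1. Correlate each normalized gene with log filtered raw library size, using Spearman's method, because PCA can miss these trends.
2. Inspect both tails, since trends run both ways. If roughly 95% fall inside ±2/√n (±0.21 here) and your genes plot flat, keep TMM.
3. Otherwise, start RUV-III from log raw counts Y, with samples in rows. Per subtype, average the three deepest and the three shallowest libraries separately, so that the two averages differ mainly technically.
4. Subtract each pair's mean and take the first k right singular vectors as α. These give every gene its own adjustment.
5. Estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹ from centred housekeeping columns Yc and matching columns αc, because those genes should carry little biology. Analyse Y − Wα.
6. Repeat step 1, choosing the smallest adequate k that preserves subtypes and known partners, since overcorrection removes biology.
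7. Validate key pairs independently. Distortion may be modest on one plate, so compare correlations before and after correction.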